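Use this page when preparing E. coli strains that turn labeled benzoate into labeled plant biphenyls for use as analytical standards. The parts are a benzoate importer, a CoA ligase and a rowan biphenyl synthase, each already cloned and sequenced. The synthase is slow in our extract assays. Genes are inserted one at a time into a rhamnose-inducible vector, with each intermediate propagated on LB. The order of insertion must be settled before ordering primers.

1. Reject any order that leaves importer and ligase together without the synthase. Following pathway order creates exactly this intermediate, which may never yield correct colonies. Background expression and trace aromatics from yeast extract probably tie up the cell's limited CoA in a thioester it cannot use.
2. Insert the synthase first, then the other two genes into that same plasmid. The synthase frees CoA using malonyl-CoA from the host. Its slowness is acceptable because very little benzoyl-CoA should form during cloning.
3. Redesign any synthase-free version that keeps failing, since further screening is likely to turn up more mutants.
4. Assay thioester formation in the finished clone, because an inactive ligase would also let cells survive.
5. Check for lost uptake by comparing growth with an importer-free strain over a benzoate series, with and without rhamnose. A working importer should increase sensitivity.

This practice has only qualitative support, and its mechanism is inferred. To examine it, compare recovery of the importer and ligase pair on defined medium and LB.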